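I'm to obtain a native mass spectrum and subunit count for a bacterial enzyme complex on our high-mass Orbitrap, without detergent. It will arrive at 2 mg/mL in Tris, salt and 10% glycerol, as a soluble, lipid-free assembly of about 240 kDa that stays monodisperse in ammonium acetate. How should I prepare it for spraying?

Any clean-up makes me ask whether I'm discarding something useful. An additive that is a nuisance in one sample can be holding another together.

That happens with native membrane vesicles, which are crowded with protein and tend to aggregate. There, 5% plain glycerol steadies the spray and supercharges enough to release complexes, probably because they have much less lipid to shed than those in synthetic liposomes.

But both benefits require a membrane. My complex has no lipid to escape from, and it stays dispersed in the spray buffer. With nothing for a supercharger to do, leftover glycerol would only risk broader peaks.

So I'll do the ordinary preparation. I'll remove the glycerol, Tris and salt with two desalting spin columns equilibrated in 200 mM ammonium acetate, dilute to a few micromolar, and spray under gentle conditions with no additive.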